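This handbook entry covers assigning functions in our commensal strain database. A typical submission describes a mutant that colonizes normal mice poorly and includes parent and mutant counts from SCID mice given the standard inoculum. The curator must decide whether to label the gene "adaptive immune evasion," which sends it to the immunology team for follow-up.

1. Withhold the label if SCID counts match at only one dose, because permissive hosts can let poor colonizers catch up.

2. Request both strains at a tenfold lower dose in SCID mice. Evidence for masking is sparse, so each organism needs checking.

3. Record any confirmed SCID gap as a contribution independent of adaptive immunity, since these mice lack it. An additional immune role remains possible.

4. Apply the label when equivalence holds near the parent's colonization threshold and the defect in normal mice tracks adaptive responses, because together these make immune dependence credible.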